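How much can something do after it has been switched off?

Microbiologists often return a missing enzyme to a bacterial mutant on a plasmid, a DNA circle present in many copies, with a chemical switch controlling the gene. Even with the switch off, enough enzyme can be made to restore the cells' secreted polysaccharide completely.

Electrophysiologists study the fast gate of the chloride channel CLC-0 in a mutant whose second, slower gate supposedly no longer shuts. It still shuts often, and those closures make the fast gate seem more reluctant to open than it is.

In both cases, a process that has merely been turned down gets counted as absent.

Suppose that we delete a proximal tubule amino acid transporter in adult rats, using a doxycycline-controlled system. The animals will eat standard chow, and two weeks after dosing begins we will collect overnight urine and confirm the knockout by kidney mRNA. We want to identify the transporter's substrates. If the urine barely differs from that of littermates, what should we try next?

These rats would be counted as lacking a protein that nobody has measured. Like the idle plasmid and the disabled gate, it may still be working, although for a different reason: deleting a gene leaves existing protein in place, and tubule cells are long-lived. The remainder could keep recovering amino acids, so real substrates would be missed. Unlike a leaky switch, this problem should fade with time.

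In mice, the transporter LAT4 is only about 30% depleted in kidney cortex at two weeks, when its mRNA has largely gone. Suspect a similar lag in rats, and test for it by immunoblotting cortex and medulla separately at two, four and five weeks. Provisionally, repeat doxycycline on days 28–30 and collect urine on days 35–36, aiming for about 90% protein loss in cortex. Because spare capacity can hide a defect even then, start matched groups on 18% and 40% casein diets a week before collection.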